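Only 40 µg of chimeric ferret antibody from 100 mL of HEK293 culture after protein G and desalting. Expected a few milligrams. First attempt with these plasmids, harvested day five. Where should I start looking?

Start by finding out whether the antibody was made but not captured. Run the starting medium, flow-through and any saved eluate on a western beside a known amount of IgG, using a detection antibody that recognises your constant regions. Follow the heavy chain, since excess free light chain flows through even when capture works.

- If it's in the flow-through, capture failed. This is my first suspect if the Fc is ferret, since protein G can bind ferret IgG poorly. Resin charts usually describe serum IgG, which may not predict how a single recombinant Fc binds, so test protein A beads on 1 mL. If they capture it, load the saved flow-through onto protein A at pH 7.5 to 8, elute at about pH 3 and neutralise immediately.
- If there's little in the medium, expression is the problem, and this is the likelier cause if the Fc is human. Sequence both plasmids, checking signal peptides and variable to constant junctions. Then try small transfections at 1:1 and 1:2 heavy to light, alongside a proven antibody. Heavy chain in the lysate but not the medium suggests a light chain or folding problem.
- If it was captured and then vanished, boil a little resin in sample buffer to check for failed elution, and compare samples from before and after desalting. Look for precipitate after neutralisation too.

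Day five is a reasonable harvest, although a few milligrams assumes a good suspension culture, and adherent cells often give much less. If only this antibody expresses badly, swap chains with the control to find the weak one.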